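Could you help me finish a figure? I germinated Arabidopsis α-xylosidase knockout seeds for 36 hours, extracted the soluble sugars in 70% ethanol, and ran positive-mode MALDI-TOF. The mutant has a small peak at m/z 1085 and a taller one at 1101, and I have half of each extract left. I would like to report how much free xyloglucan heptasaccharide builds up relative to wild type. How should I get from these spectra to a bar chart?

Summing those peaks as sodium and potassium adducts could overstate the unmodified sugar and hide a major oxidized product. Potassium replacing sodium adds 15.974 Da, oxygen adds 15.995 Da, and routine MALDI-TOF cannot separate them.

Run your remaining extracts by high-resolution negative-mode LC-MS/MS, where deprotonated ions avoid the metal ambiguity. Search for both 1061.341 and its oxidized partner, 1077.336. Fragment the latter: losing 136 Da instead of 120 places the extra oxygen on the reducing-end hexose. Chart each form separately. Until then, label 1101 as oxidized sugar, potassium adduct, or both.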